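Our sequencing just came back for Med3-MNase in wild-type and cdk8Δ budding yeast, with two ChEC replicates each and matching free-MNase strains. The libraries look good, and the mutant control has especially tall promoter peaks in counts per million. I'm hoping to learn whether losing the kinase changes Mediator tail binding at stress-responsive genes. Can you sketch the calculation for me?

Those taller peaks suggest that cdk8Δ affects the free enzyme's abundance or access, so dividing by them would understate mutant binding. Take your background from inside each Med3 library instead.

1. Measure U over the 500 bp preceding each transcription start.
2. Measure T over 500 bp centered on that gene's transcription end, an exposed region that Mediator should not occupy.
3. Compare log2(U/T) between genotypes across your stress genes.
4. Show the free-MNase ratios alongside, purely as a negative control.

Believe a Med3 shift only if it clearly exceeds any shift in that control.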